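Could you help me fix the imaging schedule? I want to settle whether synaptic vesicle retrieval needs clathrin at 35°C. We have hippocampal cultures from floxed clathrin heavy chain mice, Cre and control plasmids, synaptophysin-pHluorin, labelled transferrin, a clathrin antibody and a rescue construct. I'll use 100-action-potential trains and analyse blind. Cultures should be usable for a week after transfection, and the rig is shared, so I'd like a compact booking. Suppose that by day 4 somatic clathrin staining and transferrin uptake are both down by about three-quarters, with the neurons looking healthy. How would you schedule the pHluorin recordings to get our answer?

A three-quarter loss by day 4 implies a clathrin half-life of about two days, if decay is roughly exponential and excision was prompt. That leaves 25 percent on day 4, about 12 percent on day 6 and 9 percent on day 7. Those figures describe the soma, though, and both the staining and the transferrin uptake say little about the terminals, where clathrin is concentrated and may be replaced more slowly.

How much does a bouton need? A train of 100 action potentials releases perhaps a few tens of vesicles. At around fifty triskelia per coat, that requires a thousand or two assembly events, spread over tens of seconds, with triskelia reused after uncoating. A terminal that normally holds a few thousand could plausibly manage on a quarter of its supply. Transferrin uptake may thus be badly impaired while vesicle retrieval still has enough, and normal pHluorin decay on day 4 would fit either clathrin independence or adequate residual clathrin. Results differ between labs, though, on whether deeper depletion exposes a retrieval defect at physiological temperature.

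Waiting should cut the remainder by another two- to threefold, at the risk of declining health. The neurons look well on day 4, the cultures should last a week, and the rescue construct can tie a defect to clathrin loss. Recording daily from day 4 would spend scarce rig time on the least interpretable cells, so I would put the compact block at the end of the usable window.

I would book days 6 and 7, weighted toward day 7, interleaving control, Cre and rescue coverslips at 35°C. My one addition is to fix the recorded coverslips and measure clathrin in the pHluorin-positive boutons with the antibody already in hand. If retrieval slows and rescue restores it, clathrin contributes under these conditions. If retrieval is normal and bouton clathrin is near background, that supports clathrin being dispensable for this stimulus. If retrieval is normal but substantial bouton staining remains, I would call the result unresolved and transfect the next cultures earlier, aiming for a longer depletion.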